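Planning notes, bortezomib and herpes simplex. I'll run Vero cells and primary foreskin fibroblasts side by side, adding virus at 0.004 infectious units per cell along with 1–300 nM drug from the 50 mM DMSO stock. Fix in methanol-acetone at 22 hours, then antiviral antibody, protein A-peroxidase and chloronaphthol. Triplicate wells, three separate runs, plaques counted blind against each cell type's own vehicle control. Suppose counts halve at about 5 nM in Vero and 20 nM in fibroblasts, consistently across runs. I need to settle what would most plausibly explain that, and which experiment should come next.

A fourfold shift repeated over three blinded runs is worth explaining. Each cell type has its own vehicle control, so a baseline difference in plating efficiency cancels. DMSO carried from the stock is only 0.0006% at 300 nM and can be ignored.

Bortezomib acts on the host proteasome, which herpes simplex uses early in infection, including for delivery of incoming capsids to the nucleus. Both half-maximal values fall in the range expected for proteasome inhibition in cells. Because the target belongs to the host, potency can easily vary with drug accumulation, proteasome abundance and spare capacity. A monkey kidney line and primary human fibroblasts could well differ fourfold in these respects. Vero cells also lack type I interferon production, but that alone does not predict this shift and need not be invoked yet.

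Could Vero cells simply be dying at lower doses? That would require substantial damage at about 5 nM within 22 hours. Established monolayers generally tolerate such a short, low exposure, so toxicity is more relevant near 300 nM and is unlikely to set the midpoint.

The useful distinction is whether the same dose inhibits the proteasome to different degrees, or whether the virus needs different amounts of residual activity in the two hosts. Plotting plaque counts against measured proteasome inhibition separates these. If the curves merge, target inhibition explains the shift. If they stay apart, the cells differ in how strongly infection depends on the proteasome, and time-of-addition experiments would follow.

The most plausible explanation is that fibroblasts need more bortezomib to reach the same degree of proteasome inhibition. Next, I will measure chymotrypsin-like proteasome activity in both cell types across 1–300 nM, at about 2 and 22 hours, with matched plaque and viability plates.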